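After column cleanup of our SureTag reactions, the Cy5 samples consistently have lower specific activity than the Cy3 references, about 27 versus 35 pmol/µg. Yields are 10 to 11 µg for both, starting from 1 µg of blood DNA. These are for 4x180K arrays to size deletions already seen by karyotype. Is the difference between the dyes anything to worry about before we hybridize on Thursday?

No, that difference is normal. Cy5 incorporates less efficiently than Cy3, and Agilent's expected ranges reflect that. For 1 µg of input, they are roughly 20 to 45 pmol/µg for Cy5 and 25 to 55 for Cy3, depending on the protocol version and fragmentation method. Your yields of 10 to 11 µg are also where they should be.

Go ahead on Thursday, pairing each sample with a sex-matched reference of similar yield and using the standard 4x180K volumes. There's no need to add extra Cy5 sample, because Feature Extraction normalizes the overall difference between channels. Deletions visible by karyotype will typically span hundreds of probes, so sizing will be limited mainly by probe spacing at the breakpoints.

Until then, keep the labelled DNA at -20 °C in the dark. Cy5 is particularly vulnerable to ozone as the slides dry, so have the scanner ready before washing and scan straight away, with an ozone barrier cover if you have one.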